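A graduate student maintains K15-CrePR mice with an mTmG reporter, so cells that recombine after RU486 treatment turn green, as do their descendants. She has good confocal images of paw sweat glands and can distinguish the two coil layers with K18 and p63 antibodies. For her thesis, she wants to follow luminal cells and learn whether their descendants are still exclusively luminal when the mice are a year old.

Induce daily on postnatal days 5–9, then let the mice reach one year without redosing.

1. Why start so young? K15 appears luminal-selective while glands form, but later marks myoepithelial cells too, mimicking bipotency.
2. Would a two-day adult pulse do? No, it still labels myoepithelial cells that linger for months.
3. Is early induction guaranteed to work? No, labs' results conflict. Check that day-22 labeling is almost entirely luminal and well above vehicle, and that adult induction with the same reporter marks both layers.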